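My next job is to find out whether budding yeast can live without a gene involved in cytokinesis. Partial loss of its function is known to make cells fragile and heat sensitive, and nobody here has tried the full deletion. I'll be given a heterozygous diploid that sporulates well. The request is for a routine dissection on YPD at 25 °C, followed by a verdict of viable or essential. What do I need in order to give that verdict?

I need more than one medium, because death on YPD would tell me only that the mutant dies on YPD. Spores lacking another cytokinesis gene, HOF1, can all die on it at 25 °C in the W303 background, while most grow on synthetic glucose medium. I can't assume that my gene behaves the same way, but an extra plate is cheap compared with wrongly calling it essential.

From one sporulation, I'll dissect about ten tetrads onto YPD and about ten onto synthetic medium with 2% glucose and the strain's supplements. Both sets will stay at 25 °C for up to a week. Then I'll genotype the survivors and compare the number and size of mutant colonies with those of their wild-type sisters on each medium.

If synthetic medium gives better recovery, I'll use it for both dissection and maintenance. If YPD is as good or better, I'll stay with YPD. If neither yields mutants, I'll hold off on the verdict and try a lower temperature first, followed by a covering plasmid or a conditional allele.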